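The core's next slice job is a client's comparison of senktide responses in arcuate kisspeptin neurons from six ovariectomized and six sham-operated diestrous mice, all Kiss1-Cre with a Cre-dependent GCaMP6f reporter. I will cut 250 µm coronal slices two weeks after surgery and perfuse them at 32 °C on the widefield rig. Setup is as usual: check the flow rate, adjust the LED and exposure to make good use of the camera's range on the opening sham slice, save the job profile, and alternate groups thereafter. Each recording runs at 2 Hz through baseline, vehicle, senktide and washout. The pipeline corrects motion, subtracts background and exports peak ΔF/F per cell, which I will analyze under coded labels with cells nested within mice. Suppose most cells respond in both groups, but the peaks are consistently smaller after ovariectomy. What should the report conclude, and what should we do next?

Smaller peaks would tempt me to report reduced NK3 receptor responsiveness, but ΔF/F can fall without any change at the receptor. Removing ovarian feedback tends to make arcuate kisspeptin neurons more active, so they may start with more calcium and brighter GCaMP. That enlarges the denominator and leaves the indicator less room to rise. Increased Kiss1 transcription should not itself brighten them, because a standard reporter runs from its own promoter once Cre has acted.

A brighter baseline also makes my setup a risk. I fit the camera's range to one sham slice and then lock the profile. If ovariectomized cells start brighter, senktide could push their pixels to the ceiling, trimming peaks mainly in that group. They would still count as responders, and after motion correction, background subtraction and averaging across each cell, partly clipped traces could look rounded and normal. I cannot tell from the export whether this happened.

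Rig drift is a poor explanation because I alternate groups, and the vehicle period should expose perfusion artifacts. Coding and nesting deal with my own bias and pseudoreplication, though neither would catch a measurement error that follows the surgery.

Before writing the report, I will go back to the raw frames, still coded, and extract each cell's baseline brightness and the number of pixels at the camera's ceiling during senktide. If peaks are clipped, they are only lower bounds, and dropping those cells would bias the sample, so the comparison needs repeating at one lower exposure with headroom for an ovariectomized slice's peak. If they are intact, I will report a smaller fractional response after ovariectomy with the baselines alongside, explaining that a higher starting level could produce it without any loss of senktide sensitivity.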